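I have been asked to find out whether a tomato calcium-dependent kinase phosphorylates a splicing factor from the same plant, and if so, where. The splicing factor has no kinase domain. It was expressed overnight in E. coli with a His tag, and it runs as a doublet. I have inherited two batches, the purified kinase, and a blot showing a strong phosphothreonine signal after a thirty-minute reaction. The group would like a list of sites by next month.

A quick write-up would credit our kinase with phosphate that may have been there before the reaction began. E. coli has its own protein kinases, and even a protein without a kinase domain can emerge modified on serine, threonine and tyrosine. Neither antibodies nor mass spectrometry can tell me when that happened.

Above all, I need a measured baseline from the same preparation. I will use one batch throughout, since details such as phosphatase inhibitors may change how much phosphate survives purification. I will blot it untreated and submit both bands separately for mass spectrometry, allowing phosphorylation on all three residues. The lower band could be modified too. Evidence on how often this happens is thin, so if the untreated protein gives no signal, ordinary controls will do.

Phosphopeptides, or a signal that fades with phosphatase, would indicate real phosphate. I could try stripping it with lambda phosphatase, but I must verify the result and remove or inhibit the enzyme before adding kinase. Lambda may only weaken the signal, and alkaline phosphatases may leave it unchanged, so persistence would not prove an antibody artefact.

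My preferred assay uses gamma-labelled radioactive ATP, which reveals only new phosphate. I will include reactions without substrate, without kinase and with inactive kinase. If I have to use antibodies, I will keep exposures unsaturated and calculate:

Increase = (phospho-signal / substrate amount) in the complete reaction − (phospho-signal / substrate amount) without kinase.

That increase must be reproducible and require both ATP and active kinase.

For the site list, I will map treated and untreated aliquots together, keep only sites that appear or increase, and check that mutating them reduces new incorporation. I will mark regions without peptide coverage as unknown. Sites acquired in bacteria need not be used in tomato, whatever prediction software says.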